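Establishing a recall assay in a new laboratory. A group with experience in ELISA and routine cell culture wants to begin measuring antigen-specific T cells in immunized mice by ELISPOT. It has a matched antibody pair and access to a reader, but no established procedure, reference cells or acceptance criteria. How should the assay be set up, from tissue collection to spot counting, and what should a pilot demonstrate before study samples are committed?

Start with an IFN-γ assay on fresh splenocytes, piloted in three to five mice given a reliable immunogen, such as adjuvanted ovalbumin, plus naive controls. Confirm that the antibodies are validated for ELISPOT, since ELISA pairs do not always transfer.

- Briefly wet PVDF plates with 35% ethanol, wash, and coat overnight at 4°C, typically at 5 to 15 µg/mL. Wash, block with 1% BSA, and rinse well.
- Collect spleens 7 to 14 days after boosting. Promptly dissociate through a 70 µm strainer, lyse red cells and resuspend in RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics. For assays up to 24 hours, start without serum.
- Plate 100,000, 200,000 and 400,000 live cells in triplicate with peptide (1 to 5 µg/mL, or up to 20 for helper peptides) or matched vehicle. Include ConA (2 µg/mL) and cell-free wells.
- Incubate undisturbed for 18 to 22 hours at 37°C in 5% CO2.
- Apply biotinylated antibody for two hours, streptavidin-alkaline phosphatase for one, then BCIP/NBT for 5 to 15 minutes, washing before each.
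- Rinse, dry overnight and count with fixed settings, checking images visually.

Reasonable starting criteria are viability above 85%, nearly empty blanks, background below about 10 spots per 200,000 cells, strong ConA responses and replicate CVs under 25% in responding wells. Immunized mice should exceed twice background by a clear margin and titrate with cell number, while naive mice stay negative.

Commercial serum-free or serum-screened medium can also work, but its proteins may raise background in just one immunization group. Before adopting one, compare it with serum-free RPMI on the same cells for each study immunogen, with and without peptide.

Freeze pooled responder cells as a reference, and demonstrate consistent counts on three separate days before committing study samples.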